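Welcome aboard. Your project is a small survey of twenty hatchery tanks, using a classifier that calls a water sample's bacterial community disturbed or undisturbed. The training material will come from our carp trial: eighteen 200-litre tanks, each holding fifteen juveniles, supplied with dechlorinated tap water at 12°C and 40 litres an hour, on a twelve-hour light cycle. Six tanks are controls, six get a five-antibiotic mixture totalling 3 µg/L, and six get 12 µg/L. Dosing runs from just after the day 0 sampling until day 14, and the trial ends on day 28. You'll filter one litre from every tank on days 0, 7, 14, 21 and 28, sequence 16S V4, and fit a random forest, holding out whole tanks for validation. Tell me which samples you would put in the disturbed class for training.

The easy choice is every sample from the twelve dosed tanks, but their day 0 samples precede dosing, so those are undisturbed. The harder question is whether days 21 and 28 belong with days 7 and 14.

At 40 litres an hour through 200 litres, the water's mean residence time is five hours. By day 21, about 34 tank volumes will have passed since dosing stopped, so dissolved antibiotic, and the bacteria suspended during treatment, should be essentially gone. That doesn't establish recovery, though. Bacteria would need to double about every three and a half hours to sustain themselves against that flow, which is demanding at 12°C. Much of what I filter probably comes from the inflow, fish and biofilms, and the last two could stay altered for weeks or recover quickly. Those 24 late samples would make up half the disturbed class, so guessing wrongly would matter. I can't give them either label from treatment history alone.

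Is the dose enough to disturb anything in the first place? Assuming equal shares, each drug is at 0.6 or 2.4 µg/L. That is far below typical inhibitory concentrations of hundreds of micrograms per litre or more, but potent drugs can shift competition at much lower levels, and I don't know the mixture. I can neither dismiss the low dose nor take an effect for granted. Comparing dosed tanks with controls from the same day would test this without extra sampling.

Could the forest just learn tank identity or time? Holding out whole tanks deals with the first, and having controls on days 7 and 14 lets me distinguish treatment from ordinary community maturation.

I would put the day 7 and day 14 samples from both dosed groups in the disturbed class, giving 24 samples. The 30 control samples and 12 other day 0 samples would be undisturbed, and the 24 recovery samples would stay out of training. Within the training folds, I'd confirm that each dose differs from same-day controls and leave out a dose that doesn't. I'm confident about the time window, but less sure that 3 µg/L will earn its label.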